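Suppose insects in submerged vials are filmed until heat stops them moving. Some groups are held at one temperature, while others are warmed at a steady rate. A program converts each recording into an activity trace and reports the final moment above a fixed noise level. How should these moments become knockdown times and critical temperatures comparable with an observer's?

Measure the program's error against manual scores in every assay and treatment.

Each recording yields two stopping times, so define d = automated time − manual time. Under constant heat, the error is d. On a ramp, temperature = start + rate × time, so the error is rate × d.

Nothing here makes d equal across assays. For houseflies in submerged vials, it is negative under constant heat and positive on ramps with the same threshold. Why, and whether other setups match, remains unsettled. Therefore estimate d afresh for each assay, and never transfer it.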